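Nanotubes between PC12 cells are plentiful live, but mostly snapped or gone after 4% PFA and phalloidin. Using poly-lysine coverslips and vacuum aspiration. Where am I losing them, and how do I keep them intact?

You're most likely losing them during liquid exchanges. PC12 nanotubes hang above the substrate, so suction and a passing meniscus easily snap them.

1. Handling comes first. Drop the vacuum and the PBS prewash, pipette slowly at the wall, and always leave the cells submerged. Use glass-bottom dishes and image in PBS to avoid lifting and mounting coverslips.

2. Fixation is next, since PFA alone stabilizes thin tubes poorly. Gently add an equal volume of double-strength fixative at 37°C to reach 4% PFA and 0.05 to 0.1% glutaraldehyde, and leave for 20 minutes. Quench with 100 mM glycine for 10 minutes, avoiding borohydride because it bubbles.

3. Detergent can finish off weakened tubes. Limit Triton to 0.05 to 0.1% for three minutes, then stain with phalloidin for 30 minutes and image that day.

4. Cell bodies can shift on poly-lysine and tear their connections. If you see movement or rounding, add collagen IV or laminin.

To find the damaging step, add fluorescent WGA at about 2 to 5 µg/mL and count tubes in the same field live, after adding fixative, after washing and after permeabilization. Tubes visible with WGA but not phalloidin are intact and need stronger staining or exposure.

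If losses remain high, quantify live with WGA and keep fixed samples for showing actin content.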